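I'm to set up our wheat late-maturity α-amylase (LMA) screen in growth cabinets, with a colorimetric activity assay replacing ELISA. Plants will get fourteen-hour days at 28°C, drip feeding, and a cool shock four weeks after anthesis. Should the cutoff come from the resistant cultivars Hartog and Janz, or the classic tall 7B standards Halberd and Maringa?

Either way, I'm letting something described as "off" define zero. If it is only turned down, whatever remains gets counted as background. In deuterium MRI, switched-off room lights can still add radio noise, probably because their power supplies stay live.

The tall standards could be my wall switch. They can express LMA after a summer glasshouse shock, and my cabinets imitate summer. That would lift the cutoff and let susceptible lines through. The mechanism is unsettled, labs disagree, and my equipment is different, so this is a suspicion to test.

I'll take Hartog and Janz, since they normally stay low after shock. Each run will include them, the tall standards and susceptible controls, all replicated with and without cooling. If either negative climbs, or the shocked susceptibles don't stand clear, I'll repeat the run. Otherwise I'll set the cutoff from shocked Hartog and Janz and validate it for the new assay.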